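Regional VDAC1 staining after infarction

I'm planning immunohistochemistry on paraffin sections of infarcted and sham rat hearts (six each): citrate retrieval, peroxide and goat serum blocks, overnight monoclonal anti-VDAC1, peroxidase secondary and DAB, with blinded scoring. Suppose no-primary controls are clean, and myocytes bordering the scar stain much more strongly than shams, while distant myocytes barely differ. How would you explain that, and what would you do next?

Let's draw the scar, a rim of surviving myocytes and the distant wall. The rim faces poor perfusion, inflammation and extra stretch, so it is where we would expect a stress response. Clean no-primary controls, provided they include that rim, exclude endogenous peroxidase, brown pigment and the secondary binding rat IgG in leaky cells.

Those controls don't tell us what the primary binds, so could we be seeing VDAC2 or VDAC3? They are related, and both occur in heart. But to create this pattern, the antibody would have to bind one appreciably, and that isoform would have to rise sharply at the border. Constant cross-reactivity would mostly add background everywhere. With a monoclonal against an abundant cardiac protein, VDAC1 is the likelier source, though we should check its knockout or isoform validation.

We might also be seeing more mitochondria. However, myocytes are already roughly one-third mitochondria by volume, and injured ones tend to lose them, so extra mass is an unlikely explanation for much stronger staining.

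Our best reading is therefore a local increase in VDAC1 in stressed, surviving border myocytes, with little change remotely. Next we would blot separately dissected border, remote and sham tissue, normalising to total protein and a mitochondrial marker, since DAB cannot give us a fold change. We would also co-stain for VDAC1, troponin and a cell-death marker to see whether the strongly stained myocytes are dying. Whether VDAC1 contributes to the injury would then need a knockdown or inhibition experiment.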